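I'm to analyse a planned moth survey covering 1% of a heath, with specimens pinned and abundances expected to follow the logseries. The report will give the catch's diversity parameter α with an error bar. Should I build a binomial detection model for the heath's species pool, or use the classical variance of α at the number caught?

Sparse coverage and an old formula sound like a risky combination. If a variance is evaluated as though everything had been observed, it conceals the guesswork about the rest. That is why Fisher's species-count variance, which tops out near α ln 2, gives standard errors three to five times too small for totals projected from 1%.

But where is the projected total in my job? There isn't one. I need only α, estimated from moths in hand. Its classical variance is a different formula, and I'd be supplying the true sample size. Modelling the species pool would answer a question nobody is asking.

I'll take the second route: solve s = α ln(1 + n/α) for s species among n moths, and report α with its classical standard error.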